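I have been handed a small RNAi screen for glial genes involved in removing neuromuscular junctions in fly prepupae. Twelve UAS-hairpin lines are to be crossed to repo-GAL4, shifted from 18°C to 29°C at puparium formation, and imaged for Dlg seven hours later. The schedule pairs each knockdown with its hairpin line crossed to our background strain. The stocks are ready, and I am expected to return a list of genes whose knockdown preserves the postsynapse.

Animals carrying only repo-GAL4 can retain half or more of their postsynapses at this age and temperature. Every knockdown on my schedule carries that driver and none of the controls does, so twelve useless hairpins could look like twelve hits.

I will therefore put repo-GAL4 × background in the first batch and every later one, even if it displaces a hairpin. All genotypes will be shifted together. At muscle 4 in A3, I will call a junction arrested if Dlg encloses its boutons continuously and has no filopodia. Each gene's score will be its knockdown proportion minus whichever is higher, driver-only or hairpin-only, with an interval that treats the animal as the sampling unit.

That high baseline has been documented by just one lab, and my first batch will show whether our stock shares it. If so, there will be little room to detect hits, and I should backcross or try Gliotactin-GAL4, again alone first. Candidates will then need normal developmental timing and confirmation with an independent, low-baseline driver.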